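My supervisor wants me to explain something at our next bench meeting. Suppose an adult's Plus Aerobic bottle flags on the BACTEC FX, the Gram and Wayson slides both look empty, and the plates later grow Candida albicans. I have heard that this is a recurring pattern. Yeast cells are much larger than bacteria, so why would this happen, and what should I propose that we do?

I can be definite about the pattern. In these adult cultures, at least a tenth of C. albicans isolates get past both stains, while Staphylococcus aureus seldom does. Wayson recovers only about a fifth of the yeasts that Gram misses. Yeasts therefore end up as roughly half of the unseen isolates, and nearly all are this species.

The cause is unsettled. The drop on the slide may hold too few cells, but I can offer that only as a possibility. I cannot blame yeasts in general either, since C. glabrata and C. parapsilosis are rarely missed.

I do not need the mechanism to act. I will go through a year of flags, noting for each species whether Gram, only Wayson or neither revealed it, and counting both isolates and patient episodes. If C. albicans takes a larger share of the misses than of all positives across patients, acridine orange is my first thing to try. At the meeting, I will propose that every such bottle be subcultured and reloaded, with candidemia kept under consideration.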